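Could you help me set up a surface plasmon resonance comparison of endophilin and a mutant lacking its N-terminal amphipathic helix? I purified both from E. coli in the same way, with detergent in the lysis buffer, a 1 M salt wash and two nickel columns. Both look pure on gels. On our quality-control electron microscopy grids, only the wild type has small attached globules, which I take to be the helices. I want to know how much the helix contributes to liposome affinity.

Test each protein batch for lipid before you inject it. Hydrophobically bound E. coli lipid can apparently survive a purification like yours, and a protein gel will not reveal it. Removing the helix would also remove whatever it carries, so your globules could be cargo, and identical handling may have given you unequal lipid loads.

1. Make chloroform and methanol extracts of wild type, mutant and buffer alone. Look for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover detergent by thin-layer chromatography or mass spectrometry.
2. Wash the organic phase and measure its phosphorus, since total phosphate would include any nucleotide. Establish the detection limit with standards and correct for recovery with a spiked sample. Express the load as r, the moles of phospholipid per mole of dimer.
3. Examine both proteins without liposomes, by atomic force microscopy if you can. Fusion, or spreading into patches 4–5 nm thick, suggests lipid. A helix accounts for only about 1.2 nm³ per kDa, although the tip will enlarge its apparent size.
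4. If either batch contains lipid, immobilize both proteins and wash them with CHAPS before cleaving the tags. Dialyze out the detergent, repeat the measurement of r and verify that the dimers are intact.
5. Image again, then add lipid to a spare aliquot. Loss and return of the globules would strongly indicate lipid. Constant, helix-sized features with sensitive negative assays would favor protein.
6. Run your binding series once r is low and similar for both proteins, ideally below the number of binding sites per dimer. Include unstripped protein alongside.

Occupied sites might weaken apparent wild-type binding and make the helix seem less important than it is. That effect is untested, and comparing your stripped and unstripped samples will show whether it matters here.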